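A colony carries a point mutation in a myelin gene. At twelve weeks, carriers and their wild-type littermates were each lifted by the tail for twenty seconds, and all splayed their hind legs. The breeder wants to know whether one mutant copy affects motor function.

Healthy mice mostly stay splayed for six minutes. Mildly neuropathic mice can match them for a minute or two before slowly closing their legs. At twenty seconds, both therefore look alike. Separating them requires more time and, because closure is gradual, a continuous measure.

With ethical approval, film one unbroken six-minute suspension, stopping for distress. Blind to genotype, measure the angle between the hindlimbs at 1–2 and 4–5 minutes. Narrower late angles in carriers than in littermates suggest mild impairment. These windows come from one model, so also plot each minute.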